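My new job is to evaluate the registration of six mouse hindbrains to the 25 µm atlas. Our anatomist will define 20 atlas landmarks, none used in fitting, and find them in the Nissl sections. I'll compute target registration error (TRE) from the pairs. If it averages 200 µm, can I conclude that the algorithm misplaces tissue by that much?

Circularity is the obvious worry, but the landmarks play no role in fitting. What bothers me is that two processes produce this number and only one gets the blame. A pooled reading exaggerates any single contributor, especially a small one. When virus-like particles are dyed, vesicles purified alongside them can take nearly all the label, so bulk fluorescence says little about the intended particles.

My extra contributor is the anatomist. Even perfect registration would leave her misses in the TRE, and I could condemn a good algorithm.

So no. Expert error can be several times registration error, and marking twice won't expose a consistently wrong choice. I'll reslice the atlas obliquely, shift and warp the slices, and save the transforms. She'll mark that stack blind, and the algorithm will register it with unchanged settings. I'll report annotator, algorithm and combined errors separately, noting that simulation flatters the algorithm, and label the real TRE as combined.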